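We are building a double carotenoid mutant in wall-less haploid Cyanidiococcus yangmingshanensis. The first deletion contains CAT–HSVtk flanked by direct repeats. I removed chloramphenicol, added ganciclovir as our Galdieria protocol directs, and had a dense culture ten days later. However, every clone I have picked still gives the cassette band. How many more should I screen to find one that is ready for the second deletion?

Further picking is unlikely to help, because your culture has undergone very little selection. Although ganciclovir kills HSVtk-bearing Galdieria, CAT–HSVtk Cyanidiococcus goes on multiplying in it. Your repeats may be recombining normally, with the products vastly outnumbered.

1. Restart from the verified deletion strain in MA containing 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU) and no chloramphenicol. This substitution is the essential change.
2. Treat wild type identically, and keep an untreated flask of each. Add 5 and 20 µg/mL cultures too, since the recommended dose has not been established across backgrounds.
3. After one week, choose the concentration that has killed the bulk of the mutant while leaving wild type alive.
4. Give that mutant flask about two more weeks, however hopeless it looks. The few cassette-free cells need that long to repopulate it.
5. Resume screening with clones from this new growth. Look for the excision product with outside primers, loss of your cassette band, and susceptibility to chloramphenicol. Together, these rule out HSVtk mutants that would spoil selection for your second deletion.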